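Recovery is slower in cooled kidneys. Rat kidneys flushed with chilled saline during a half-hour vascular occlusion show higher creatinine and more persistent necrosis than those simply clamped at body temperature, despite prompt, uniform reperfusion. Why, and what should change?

The likeliest culprit is the saline rather than the cooling. Half an hour of warm clamping is mild, and replacing the blood with saline can do more harm, whether at 4 or 15 °C. Cold and ischemia disable the sodium pump, and saline supplies sodium and chloride with no impermeant or buffer, so tubular cells probably swell and acidify. Unless it is cooled continuously, a rat kidney also rewarms within minutes, losing most of the protection. Flush instead with 2 to 3 mL of HTK or UW at 4 °C, vented through the vein to keep it out of the circulation, and hold the kidney at about 5 to 10 °C in a cooling cup until unclamping.

The second possibility is pressure injury from the flush, which a uniformly pink surface does not exclude. Use gravity at about a meter with free outflow, and stop once the effluent clears. Also check that core temperature stays at 37 °C, since turning up the pad to offset the cold can overheat the rat during reperfusion.

Saline may not be this harmful in every setup, so check it in yours. Compare clamp alone, surface cooling alone, and surface cooling with either saline or HTK, using about four rats each as a pilot, creatinine on days 1, 3 and 5, and histology on day 5. Poor recovery with saline alone implicates the solution, while poor recovery with both flushes implicates delivery or the arterial puncture.

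If the study doesn't require washout, drop the flush. Surface cooling is simpler and protects well over half an hour.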